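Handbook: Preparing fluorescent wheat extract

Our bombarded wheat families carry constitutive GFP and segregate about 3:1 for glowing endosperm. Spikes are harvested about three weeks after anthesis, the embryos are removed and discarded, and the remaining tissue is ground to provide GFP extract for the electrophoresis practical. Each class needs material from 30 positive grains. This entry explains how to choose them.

Most people would just pick the glowing grains, and here that is correct.

1. Score endosperm beside an untransformed control, so that background fluorescence is not counted.
2. Take 30 positives without a germination test. Such a test matters when endosperm is used to predict seedling expression, because bright grains from bombarded lines can give dark plants. Here the embryos are discarded, and the tissue scored is the tissue extracted.
3. Grind the selected endosperms on ice to protect the protein. No allowance for dark seedlings is needed, since every piece visibly contains GFP.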